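Fixation does not make a specimen immune to the reagents that follow, which may still swell, shrink or rearrange it. Russian sturgeon sperm illustrate this. The stain Diff-Quik enlarges their fixed heads, by an unknown mechanism, and staining briefly enough to avoid this barely reveals their tails. Treating every slide identically only makes the error consistent, and one part of a cell says little about how another will fare.

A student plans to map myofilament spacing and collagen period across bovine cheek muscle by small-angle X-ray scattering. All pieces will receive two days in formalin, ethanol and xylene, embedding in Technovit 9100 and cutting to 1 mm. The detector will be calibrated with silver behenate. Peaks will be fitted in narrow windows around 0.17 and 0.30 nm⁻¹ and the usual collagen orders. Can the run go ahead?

Living dimensions are again being sought from a single preparation, whose distortions will repeat in every sample. The resin stands where the stain stood, and the filament lattice where the sperm head did. Here, though, the structure shrinks, so its peaks escape their windows and the software may report fits to background.

Technovit 9100 leaves both muscle peaks broadened at about 1.4 times native q, whereas collagen, although mechanically tougher, can lose its peaks altogether. This is unexplained and rests on little material, so the plan needs a pilot that includes unprocessed tissue and a piece withdrawn before embedding.

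Move the muscle starting values to 0.25 and 0.43 nm⁻¹, widen the position and width bounds, and confirm a position ratio near √3. Report d = 2π/q as altered by processing. For the collagen period, keep separate pieces in formalin alone and fit the fifth and sixth orders.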